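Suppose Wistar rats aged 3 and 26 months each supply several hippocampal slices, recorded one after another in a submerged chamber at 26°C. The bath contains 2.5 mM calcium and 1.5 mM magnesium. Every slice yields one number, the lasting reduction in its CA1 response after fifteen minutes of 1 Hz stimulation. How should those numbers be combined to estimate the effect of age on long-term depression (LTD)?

Most people would average each age group and subtract. To see what that estimates, write LTD as L(age, t), where t is the time from dissection to the train.

At 1–3 hours, L is about zero for both ages. At 3–5 hours, aged L is roughly half the adult value or less. At 5–7 hours, both are large and similar.

Each group's mean is the sum of w × L over windows, where w is its fraction of slices in that window. If the fractions differ between ages, scheduling enters the age effect. If they match, the pooled difference becomes approximately

D(pooled) ≈ w(3–5 h) × D(3–5 h),

because the other windows contribute little difference. With a third of the slices at 3–5 hours, only about a third of the deficit survives.

The comparison must therefore hold t fixed. Log dissection and every train start, and record both ages at 3–5 and 5–7 hours. Balance times inside both windows, since Wistar LTD may still be rising in the later one. Then calculate and report D(3–5 h) and D(5–7 h) separately.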